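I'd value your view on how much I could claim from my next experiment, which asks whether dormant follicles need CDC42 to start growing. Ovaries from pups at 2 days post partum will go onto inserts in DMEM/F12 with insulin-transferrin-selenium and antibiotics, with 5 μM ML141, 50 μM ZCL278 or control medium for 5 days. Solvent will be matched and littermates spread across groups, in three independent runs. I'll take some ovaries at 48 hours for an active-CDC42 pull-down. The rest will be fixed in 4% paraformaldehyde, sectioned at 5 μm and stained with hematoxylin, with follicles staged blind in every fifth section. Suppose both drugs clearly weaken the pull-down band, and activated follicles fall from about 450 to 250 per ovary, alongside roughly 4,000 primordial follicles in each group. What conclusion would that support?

Let's imagine we got this wrong despite a convincing pull-down. That assay cannot see cell death, so could the drugs simply have killed oocytes? General toxicity sufficient to remove 44% of activated follicles should also cut deeply into the primordial pool, yet we still have roughly 4,000. Killing only growing follicles is possible, but both drugs would have to do it, and about 200 dying follicles per ovary should leave shrunken oocytes and pyknotic granulosa cells that we can look for in the same sections. We needn't worry that the primordial count didn't visibly rise, because 200 extra is only 5%, within counting variation.

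Could we instead be seeing an off-target effect? Either drug alone would leave that open, but two chemically distinct inhibitors lowering active CDC42 and producing the same phenotype make it much less likely.

We can reasonably conclude that CDC42 activity is needed for the normal rate of primordial follicle activation in cultured neonatal ovaries, with inhibition reducing activated follicles by about 44% while preserving the reserve. Because inhibition is partial and reaches the whole ovary, we would stop short of claiming an absolute requirement or one located specifically in the oocyte.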